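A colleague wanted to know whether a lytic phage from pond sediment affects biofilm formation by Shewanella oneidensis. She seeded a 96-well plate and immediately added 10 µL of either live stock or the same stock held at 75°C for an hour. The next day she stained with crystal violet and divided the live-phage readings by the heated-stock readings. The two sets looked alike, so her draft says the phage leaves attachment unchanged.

That conclusion needs another control. Heated stock can itself increase biofilm, so matching readings could mean that both additions stimulated attachment. She should repeat the plate with live stock (P), heated stock (H), and 10 µL of plain medium (U). From blank-corrected means, she should report 100 × (P − U) / U as the live-stock effect and 100 × (H − U) / U as a separate treatment effect. Findings on heated stock vary between labs, so she should check whether her own H/U is near one.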